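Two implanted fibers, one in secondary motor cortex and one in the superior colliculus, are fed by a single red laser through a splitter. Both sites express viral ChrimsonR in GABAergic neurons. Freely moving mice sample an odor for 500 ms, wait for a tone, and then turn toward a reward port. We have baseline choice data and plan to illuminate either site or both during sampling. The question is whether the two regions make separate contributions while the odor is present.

A choice reflects all the time for which a region was suppressed. If the train lasts T and firing takes a further R to recover, the manipulation lasts T + R. Attributing an error to odor sampling therefore requires R to be small compared with the wait.

Within the train, pulses at frequency f arrive 1/f apart. If each holds the circuit quiet for Q, silence is unbroken when f ≥ 1/Q. Substituting opsin and GABA-A decay times for Q suggests something like 40 Hz. Yet cortex can remain quiet for around 100 ms, making 10 Hz enough. Beyond that point suppression has no room to grow, while R can still lengthen. The best frequency is thus the lowest that silences. A taper targets rebound and cannot be assumed to shorten R.

Both Q and R have to be found by recording, especially as the starting values are thinly supported.

1. Use awake mice matched for expression time, placing the optrode fiber 200–300 µm above the electrode tip.
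2. Deliver 2 ms, 635 nm pulses at 2 mW from each patch cable. Begin at 10 Hz in cortex and 20 Hz in colliculus, where slower trains may silence only partly.
3. At each site, cover 5, 10, 20 and 40 Hz with about 20 repeats of a 4 s baseline, a 500 ms train and several seconds of recovery.
4. Calculate S = 1 − (firing rate in train / firing rate at baseline) for suppressed units. Measure R, rebound and interpulse spiking.
5. Select the smallest f with S near one and short R. Interpulse spikes call for raising f, and long R calls for lowering it. If these conflict, change power or width.

One laser imposes one frequency, and the higher of the two risks lengthening cortical R. Use the lower, describe the other region as partly silenced, and compare only with single-site trials at identical settings.

Finally, interleave intertrial illumination, which should spare choices but cannot establish that R is short. Remember also that collicular GABAergic neurons may inhibit distant targets.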